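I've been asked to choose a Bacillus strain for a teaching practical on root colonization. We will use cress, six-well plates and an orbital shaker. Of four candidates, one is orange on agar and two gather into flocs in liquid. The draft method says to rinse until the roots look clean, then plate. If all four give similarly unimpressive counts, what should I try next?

Before ordering more strains, I should ask what "clean" throws away. A step meant to remove rubbish also removes any target that travels with it, and that share needn't be equal across samples. It happens in worm extracts, where a debris spin takes membrane-bound protein with it. A mutant with more protein on its membranes then looks depleted, however often the blot is repeated.

My debris would be the clumps. Floc-forming Bacillus can coat a root in biofilm thicker than the root itself, and rinsing can strip most of it. Those two candidates would read low, and I might discard the very strain the class needs.

So I'll replace the instruction with two slow dips for everyone, whatever remains visible. I'll photograph spare seedlings in their wells and again after dipping. Besides plating six roots per strain, I'll move six intact colonized seedlings into fresh medium, each with a sterile companion and no other inoculum. After 48 hours of shaking I'll plate the companions. If the pictures show large losses and the assays disagree, I'll choose mainly on spread to the companions.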